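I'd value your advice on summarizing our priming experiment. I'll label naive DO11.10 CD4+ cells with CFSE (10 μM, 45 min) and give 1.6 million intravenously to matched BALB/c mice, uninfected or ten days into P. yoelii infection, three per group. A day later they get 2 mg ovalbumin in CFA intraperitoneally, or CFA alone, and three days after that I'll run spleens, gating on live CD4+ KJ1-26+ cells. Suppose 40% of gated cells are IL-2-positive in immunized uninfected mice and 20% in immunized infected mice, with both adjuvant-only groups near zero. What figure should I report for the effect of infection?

I'd report that infection halved the IL-2-positive fraction of splenic donor CD4 T cells, from 40% to 20%. That is a fall of 20 percentage points, or a 50% relative reduction. Both adjuvant-only groups are near zero, so background subtraction changes essentially nothing.

I do wonder whether an enlarged, infected spleen would retain a different number of transferred cells. But your denominator is live CD4+ KJ1-26+ cells, so recovering fewer, or diluting them among more host cells, doesn't itself lower the percentage. The transfer would have to select strongly for cells less able to make IL-2, and these start as the same naive population with the same transgenic receptor, only a day before immunization. That makes it an unlikely source of a twofold difference, so I'd keep the figure.

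I'd plot all three mice per group and give the difference between means with its confidence interval, treating each mouse as one replicate. With that sample size, I'd word it as "about half the frequency of IL-2-positive donor cells three days after immunization."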